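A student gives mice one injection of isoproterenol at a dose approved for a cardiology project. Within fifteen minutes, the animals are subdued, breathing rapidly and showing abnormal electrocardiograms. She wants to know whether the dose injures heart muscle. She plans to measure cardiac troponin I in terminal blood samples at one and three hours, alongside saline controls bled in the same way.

**When would this schedule miss injury?**

When illness takes days, troponin can rise while mice look healthy and normalize before they sicken, with damage that routine histology misses. That calls for samples at about 24 and 48 hours, plus 6–8 if possible.

**Does that apply here?**

No. Signs begin within minutes, so there is no silent interval to search. She should keep her one- and three-hour samples.

**How should she read them?**

Troponin above matched controls indicates injury. Timing varies between labs, so she should check hers and limit any negative conclusion to the hours sampled.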